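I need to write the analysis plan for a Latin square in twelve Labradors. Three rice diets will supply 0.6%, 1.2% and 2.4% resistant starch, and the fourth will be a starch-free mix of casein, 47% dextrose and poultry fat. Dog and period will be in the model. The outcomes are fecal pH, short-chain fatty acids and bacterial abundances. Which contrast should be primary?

Repeated sampling of the same animals is the standard worry, and the model already allows for it. But the natural contrast, all treatments against the control, rests wholly on one very differently composed diet. Any trouble peculiar to that diet would be reported as a success for all the others.

Here it is nearly half dextrose, which can cause diarrhea, probably by retaining water in the intestine. High pH, depleted acids and shifted bacteria in sick dogs would give me an impressive, false starch effect. Labs don't all agree, so I need our own stool records to decide.

The first table will therefore show stool score, dry matter, intake and weight change by diet. The primary contrast will be among tolerated rice diets, accepting that this fourfold range may show almost nothing in total acids or microbiota. I'll present every pairwise comparison too, and if the control causes diarrhea, name that as the likely reason it stands apart.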